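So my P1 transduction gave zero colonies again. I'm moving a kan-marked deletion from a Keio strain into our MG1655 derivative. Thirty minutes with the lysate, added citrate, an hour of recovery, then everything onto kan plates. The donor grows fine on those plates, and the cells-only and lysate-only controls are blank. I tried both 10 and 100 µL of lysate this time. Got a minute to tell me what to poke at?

My first suspect is a weak lysate, since blank controls don't show that it contains phage.

- Titre it on your recipient with 5 mM CaCl2. Below about 10^9 PFU/mL, remake it on a young donor culture with calcium, waiting for clear lysis.
- Check that the adsorption mix contains 5 mM CaCl2 and 10 mM MgSO4, because P1 needs calcium. Use cells from about 1 mL of culture.
- Transductants may be dying from reinfection or slow kan expression. Recover for two hours in 100 mM citrate, then plate on 25 µg/mL kan with 5 mM citrate.

Run plain MG1655 alongside, plus a proven lysate if available. If only your derivative fails, check for a recA mutation or a lethal combination. Lambda Red with the PCR-amplified cassette is the fallback.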